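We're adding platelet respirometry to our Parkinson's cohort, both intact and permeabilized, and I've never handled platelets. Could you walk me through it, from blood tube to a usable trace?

The main skill is avoiding platelet activation, so work at room temperature, use plastic and wide-bore tips, and never vortex. Practice on healthy donors first.

- Draw 10 to 20 mL into EDTA with a 21-gauge needle and minimal tourniquet time. Invert gently and aim to start within two hours. Meanwhile, air-calibrate the respirometer at 37 °C.
- Spin at 200 to 300 g for 15 minutes without the brake. Collect the platelet-rich plasma, staying well above the buffy coat because leukocytes respire far more per cell.
- Add 1 µM prostaglandin E1 and spin at 1,000 g for 10 minutes. Resuspend gently in about 0.5 mL of the donor's plasma, then count platelets and contaminating leukocytes.
- Assuming an O2k, load 200 to 400 million platelets per 2 mL chamber in MiR05, close without bubbles and allow 10 to 15 minutes for routine respiration to settle.
- For the intact run, add oligomycin (up to 50 nM, since excess can depress uncoupled respiration), FCCP in 0.5 µM steps until flux peaks, rotenone (0.5 µM) and antimycin A (2.5 µM). Autologous plasma is a more physiological medium but needs much more FCCP.
- For the permeabilized run, add pyruvate (5 mM), malate (2 mM), digitonin, ADP (2.5 mM), cytochrome c (10 µM), glutamate (10 mM) and succinate (10 mM), then FCCP, rotenone and antimycin A. Wait for each plateau.

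Find the digitonin dose beforehand by titrating into platelets with rotenone, succinate and ADP until flux stops rising. Around 1 µg per million platelets is a guide, but batches vary.

A usable trace has steady plateaus, a clear ADP response and a cytochrome c rise below about 15%. A larger rise suggests excess digitonin, a weak ADP response suggests too little, and clumps indicate activation. Keep oxygen above 50 µM, subtract the antimycin rate and normalize to platelet count.

Rotenone carryover can mimic the complex I defect you may be looking for, so wash thoroughly with ethanol and alternate patients and controls. Record dopaminergic and antiplatelet medication too.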